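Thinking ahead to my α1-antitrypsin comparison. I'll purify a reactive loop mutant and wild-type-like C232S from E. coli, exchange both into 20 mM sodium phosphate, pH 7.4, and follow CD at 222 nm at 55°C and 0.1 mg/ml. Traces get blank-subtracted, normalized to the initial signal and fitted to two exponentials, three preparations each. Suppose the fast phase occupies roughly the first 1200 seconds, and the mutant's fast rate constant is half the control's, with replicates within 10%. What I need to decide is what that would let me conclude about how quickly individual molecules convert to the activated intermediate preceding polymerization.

Your cuvette will contain both activating monomers and, increasingly, polymers, so the first question is which drives the early signal. At 0.1 mg/ml you have about 2 µM protein, and some association at 55°C is expected. To explain your result, though, it would have to supply much of the fast amplitude or control its rate. CD at 222 nm mainly reports secondary structure, and antitrypsin characteristically undergoes a faster conformational change followed by slower association. Dilute protein and low salt, which preserves repulsion between these negatively charged molecules, favour that separation. Polymer growth should therefore fall mostly in your second exponential. An unchanged fast rate over a severalfold concentration range would confirm the assignment for this mutant.

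The other consideration is what the fitted constant contains. If activation is reversible, it is the sum of the forward and reverse constants, so it is best called an apparent rate. Normalizing to the initial signal does not change it, and a twofold difference is well beyond your 10% scatter.

You could reasonably conclude that mutant monomers undergo the transition to the activated intermediate at about half the apparent rate of C232S under these conditions, with roughly twice the relaxation time. That would not by itself establish that polymerization is also halved, or distinguish a specific role for the loop from general stabilization of the native fold.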